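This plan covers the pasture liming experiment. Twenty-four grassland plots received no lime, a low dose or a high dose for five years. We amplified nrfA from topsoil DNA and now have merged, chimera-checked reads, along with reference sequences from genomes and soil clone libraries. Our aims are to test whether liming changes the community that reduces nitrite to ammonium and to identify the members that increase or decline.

Reference taxonomy. The history of nrfA cuts across organismal lineages, so ordinary labels would disperse classifier support among phyla and leave many OTUs at Bacteria. Each reference copy will therefore receive a published clade from its position on a protein tree, never from its host's name. Ambiguous copies will be marked unassigned, and clones that fall in a clade will be kept with padded ranks. Lineages will read `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`, allowing support to build for the clade alone.

OTUs and names. We will use OptiClust at 97% similarity, as greedy methods can fold distinct sequences into abundant OTUs and mask a lime response. Representatives will be classified in mothur with a provisional bootstrap cutoff of 50. Results will give the clade and the lowest supported rank.

Validation. The gain in accuracy is uncertain. We will compare assignment rates using identical references with and without prefixes, tune the cutoff on withheld references, and verify key OTUs on the tree.

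Statistics. PERMANOVA will be repeated on ten rarefactions of the whole table, including the less abundant OTUs.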